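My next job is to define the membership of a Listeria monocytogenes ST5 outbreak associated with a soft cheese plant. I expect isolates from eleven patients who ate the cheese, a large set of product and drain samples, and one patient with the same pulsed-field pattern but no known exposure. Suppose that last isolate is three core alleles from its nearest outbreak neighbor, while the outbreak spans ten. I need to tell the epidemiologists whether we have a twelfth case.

These distances arise as bacteria descend from a common ancestor and pick up changes along separate branches. The population in a plant diversifies, so two true members can end up fairly far apart. Meanwhile, a relative that split off just before their common ancestor can remain close to one of them. Three alleles against a spread of ten therefore cannot tell me which side of the boundary this patient is on.

The usual pictures will not settle it. In ST5, UPGMA on core alleles can put an unlinked isolate inside the outbreak clade, and a minimum spanning tree can blur the distinction even with whole-genome alleles. I need a dependable view of the clade itself.

I will sequence all twelve patient isolates, other unrelated pattern matches, an ST5 outgroup and, to start, about fifty product and drain isolates.

The choice that matters most is to build the core tree by neighbor joining, which does not assume equal rates and can recover the separation from the same data. I will give it assembly-based or summary (combined) calls and ignore missing loci pairwise. It can fail on assembly-free calls alone.

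I will also draw UPGMA from those calls to see whether the trees disagree. With overlapping distances, though, I already know that my answer must wait for whole-genome and exposure data.

For confirmation, I will map reads to a closed outbreak genome, mask regions with three or more variants within 1,000 bp in any single genome, and build a bootstrapped maximum likelihood tree. I will list the variants distinguishing the candidate from every clade member and open the read alignments wherever methods conflict.

I will request another interview and a traceback too, because an isolate outside the clade could share an upstream supplier. For now I will report eleven cases and one pending, moving to twelve only when the SNP tree places it inside the clade and the epidemiology fits.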